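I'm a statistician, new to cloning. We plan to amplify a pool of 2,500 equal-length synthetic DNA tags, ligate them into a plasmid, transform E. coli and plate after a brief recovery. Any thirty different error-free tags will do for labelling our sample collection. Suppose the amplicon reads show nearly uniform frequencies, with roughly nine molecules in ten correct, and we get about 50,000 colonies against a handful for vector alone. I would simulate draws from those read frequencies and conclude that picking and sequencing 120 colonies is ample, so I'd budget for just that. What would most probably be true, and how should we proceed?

The simulation treats each colony as an independent draw of one sequence from the read frequencies. On that basis, 120 colonies give about 108 correct tags, with only two or three repeats, leaving roughly 105 different ones. Since only thirty are needed, the usable fraction would have to fall from nine in ten to below about a third before the budget was seriously threatened.

Empty plasmids cannot plausibly do that, given the vector control. Sister colonies should be rare because a brief recovery allows little division, and 50,000 transformants leave no meaningful bottleneck. Equal lengths remove size bias in ligation, and although some tags may clone poorly, it does not matter which ones are recovered.

The subtler issue is that a read reports one strand, whereas a bacterium receives two. If PCR runs well into its plateau, strands from different tags can pair through their shared ends. Such molecules can look correct in the reads yet give colonies containing two tags or a repaired mixture of them. This could lower the yield, but some would still resolve to one correct tag, the others would be recognized on sequencing, and about seven in ten otherwise good colonies would have to be spoiled to defeat the plan. Nothing described suggests such heavy overamplification.

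Most probably, then, 120 colonies will supply well over thirty different correct tags, even if the simulation is somewhat optimistic. Go ahead with that budget, using a modest number of PCR cycles and keeping clones whose sequence shows a single exact match to a designed tag.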